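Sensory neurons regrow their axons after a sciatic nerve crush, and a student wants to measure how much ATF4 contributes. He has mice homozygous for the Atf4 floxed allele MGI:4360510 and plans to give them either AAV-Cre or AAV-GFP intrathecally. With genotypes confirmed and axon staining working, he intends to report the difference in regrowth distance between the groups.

First blot injured ganglia from Cre-negative homozygotes beside those from injured wild-type littermates, and sequence the insertion junctions. Let W be the induced wild-type ATF4 signal and F the homozygote signal, both corrected for background and loading. Retained expression is r = F/W, so Cre can remove at most rW. When r is zero, the viral groups match however important ATF4 is. Expect that here, because this allele's cassette reportedly disrupts the first splice donor, making it null without Cre. Only one colony supports this, so measure r before injecting anything.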